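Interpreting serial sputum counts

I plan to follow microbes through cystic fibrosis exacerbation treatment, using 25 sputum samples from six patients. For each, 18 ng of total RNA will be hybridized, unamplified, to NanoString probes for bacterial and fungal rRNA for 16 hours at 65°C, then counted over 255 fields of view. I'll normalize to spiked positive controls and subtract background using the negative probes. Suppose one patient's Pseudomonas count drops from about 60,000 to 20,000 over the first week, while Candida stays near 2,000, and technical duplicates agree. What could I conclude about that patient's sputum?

NanoString counts target molecules directly, so the signal tracks how much of each rRNA is in the 18 ng you load. The spikes correct for hybridization and counting efficiency. Because the input mass is fixed, each count reflects that organism's share of total sputum RNA, much of which is human.

Could extra host RNA simply have diluted the Pseudomonas? That would take roughly a tripling of total RNA, which should have pulled Candida down to about 700 unless it happened to rise in step. Candida held steady, and treatment usually reduces inflammatory cells, so dilution is an unlikely explanation. Both signals are also far above typical background, and the duplicates agree.

You can conclude that Pseudomonas rRNA fell about threefold as a share of this patient's sputum RNA, while Candida's share was unchanged, taking their signal ratio from 30:1 to 10:1. That is consistent with treatment suppressing Pseudomonas, through fewer cells, fewer ribosomes per cell or both. Pseudomonas rRNA nonetheless remains abundant after the first week.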